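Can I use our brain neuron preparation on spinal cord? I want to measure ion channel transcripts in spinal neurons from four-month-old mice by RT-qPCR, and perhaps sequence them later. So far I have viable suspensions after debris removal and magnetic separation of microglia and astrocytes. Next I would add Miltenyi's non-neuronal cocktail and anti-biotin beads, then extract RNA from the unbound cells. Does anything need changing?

Possibly, and a marker panel will tell you. A cell reaches your tube merely by carrying too few beads. In adult brain, that can produce a fraction of 90% neurons or more, yet it can also admit many oligodendrocytes and endothelial cells. Both express ion channels, and cord is rich in white matter.

On one practice preparation, assay Olig2, Pecam1 and Cldn5 beside Tubb3 and Map2. If Olig2 is prominent, try an anti-O4 MicroBead depletion before you add the cocktail. If the vascular markers are prominent, supplement the 20 µL of anti-biotin beads with 10 µL of CD31 MicroBeads, refrigerate for 12 minutes, and run the LS column.

These amounts come from brain work, where results already vary between groups, so confirm them in cord. Divide a suspension, give one portion the extra depletion, and look for contaminant markers falling relative to Map2.

Measure what you recover, too, because yields can differ more than tenfold. Standard sequencing libraries need around 100 ng of RNA, so choose a low-input kit for every sample if you have less.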